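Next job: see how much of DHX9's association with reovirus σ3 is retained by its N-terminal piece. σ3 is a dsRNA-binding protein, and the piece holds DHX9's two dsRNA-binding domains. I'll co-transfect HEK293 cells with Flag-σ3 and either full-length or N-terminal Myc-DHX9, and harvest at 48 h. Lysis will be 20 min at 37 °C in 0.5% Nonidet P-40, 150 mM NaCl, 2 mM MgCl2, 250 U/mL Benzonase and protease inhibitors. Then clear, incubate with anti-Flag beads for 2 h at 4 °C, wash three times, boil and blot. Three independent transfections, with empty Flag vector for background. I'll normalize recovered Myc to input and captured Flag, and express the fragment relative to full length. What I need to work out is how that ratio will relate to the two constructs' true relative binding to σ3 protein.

With two dsRNA-binding partners, the first thing to consider is whether RNA could hold them together. That would particularly flatter the fragment, which could retain all the RNA bridging while losing a real protein contact, and empty Flag vector would not reveal it.

Your lysis conditions deal with this well, though. Benzonase cuts both single- and double-stranded RNA, and it has magnesium and a warm incubation. Nominally, 250 units can digest milligrams of nucleic acid in this time, against roughly a few hundred micrograms at most in a millilitre of typical lysate. Even with a severalfold loss of activity in 150 mM salt, you have a comfortable excess. Bound proteins can shelter short duplexes, but a surviving bridge would need to span both footprints and stay inaccessible throughout digestion as the proteins exchange. Some might persist, but they are unlikely to supply much of the signal, especially in uninfected cells with little long dsRNA. Just keep the protease inhibitors EDTA-free.

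The constructs also differ considerably in size, so they may transfer and blot differently. Dividing each recovered band by its own input cancels that, and dividing by captured Flag corrects for bait recovery. Very unequal expression could matter if one construct saturated σ3, but your input lanes will flag a large imbalance, and you can adjust the plasmid amounts.

I would expect the ratio to be a fair, semiquantitative measure of the fragment's relative association with σ3 protein, without substantial inflation by RNA. After background subtraction, a value near 1 means the piece retains most of the binding, while 0.2 means roughly a fifth as much is recovered and the rest of DHX9 contributes considerably. It measures complexes that survive washing, so it is not a ratio of dissociation constants, and showing direct contact would take purified proteins.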